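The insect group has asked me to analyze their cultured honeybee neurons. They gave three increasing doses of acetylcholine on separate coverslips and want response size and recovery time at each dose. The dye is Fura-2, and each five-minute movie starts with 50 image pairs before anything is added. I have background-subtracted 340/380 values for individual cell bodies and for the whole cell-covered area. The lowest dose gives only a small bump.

That small bump is where I could most easily go wrong. Taking a ratio only removes dye fading if both wavelengths lose signal in proportion, and nobody has checked that here. Even a gentle slope could rival the tail of a weak response, so simple baseline subtraction might give me a false dependence of recovery on dose.

What can tell me the slope? Joining the start of the movie to its end is tempting, but the neurons may still be holding extra calcium at five minutes. Only the opening 50 pairs will do, and I must look through them first, since spontaneous activity would make the estimate unreliable.

For each quiet movie, I'll fit the area-wide resting ratio with D(t) = a·exp(−bt), leaving the sign of b open. Carrying that curve forward gives Rc(t) = R(t)·D(0)/D(t) for each neuron. After that I can zero Rc on its resting average, take the peak and fit an exponential recovery.

Silent neurons should come out flat all the way along. I'll also nudge b by its standard error to see how far the low-dose numbers shift.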